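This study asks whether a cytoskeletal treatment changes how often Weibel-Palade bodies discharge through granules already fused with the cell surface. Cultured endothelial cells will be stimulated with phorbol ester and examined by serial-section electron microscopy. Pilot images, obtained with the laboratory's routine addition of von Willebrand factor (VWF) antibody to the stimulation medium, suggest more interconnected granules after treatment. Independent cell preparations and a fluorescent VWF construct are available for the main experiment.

Design. Each preparation will be divided among four arms, crossing treatment or vehicle with antibody present or absent during stimulation. The pilot design is inadequate because antibody retains cargo and can interact with treatments that slow release. Actin disruption by itself prolongs granule opening for minutes yet leaves cumulative fusion unchanged, whereas the combination can multiply it severalfold. A near-baseline antibody control will therefore not be accepted as validation.

Outcome. Fixed, unpermeabilised cells will be labelled with anti-VWF and 10 nm gold. A blinded reader will determine the proportion of labelled granules whose membranes clearly contact another granule.

Primary analysis. The treatment effect will be treatment minus vehicle in the antibody-free arms. The interaction will be (treatment minus vehicle with antibody) minus (treatment minus vehicle without antibody). Both will be calculated per preparation and reported with confidence intervals.

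Mechanistic analyses. Clathrin-coated buds will be counted if connected to a fused granule in at least one section, and uncoated tubules will be excluded. An increase will not be equated with greater endocytosis, since delayed scission also produces it. Separate cultures will receive 25 µM Dynasore 15 minutes before stimulation or undergo AP-2 depletion, with loss of transferrin uptake verified. Both are expected to increase cumulative fusion. Proportions will be compared because depletion raises granule number.

Confirmation. Antibody-free live imaging will establish fusion order. Lower estimates are anticipated because discharged granules lose their signal.

Interpretation. An increase confined to treatment plus antibody will be attributed to obstructed release, probably acting through stalled clathrin-mediated retrieval. It will not be ascribed to persistence or to partner selection by actin. An antibody-independent increase will count as a treatment effect, possibly on release or retrieval.

Limitations. Contact does not prove fusion, and retention of fusion machinery has not been observed directly. Supporting evidence is narrow, so the four arms will be repeated for any new stimulus, particularly one that recruits no actomyosin ring.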